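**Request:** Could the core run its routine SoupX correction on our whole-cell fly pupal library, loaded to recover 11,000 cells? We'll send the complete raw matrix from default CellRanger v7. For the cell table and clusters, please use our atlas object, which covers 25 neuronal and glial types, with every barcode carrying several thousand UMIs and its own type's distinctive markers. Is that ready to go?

**Reply:** Our first concern is normally too little diversity for automatic estimation, but 25 types should provide plenty of markers.

We also ask who chose the samples whenever background is estimated within them, because blanks admitted by software can bias the figure upward. CellRanger v7 can accept thousands of extra low-UMI barcodes, probably empty or damaged, and these can increase SoupX's estimate severalfold. We handle that with a modest `--force-cells` cap and a threshold for each library.

For it to happen, though, those barcodes have to be in the cell table. Yours contains only RNA-rich cells with clear identities, so whatever else CellRanger called won't be treated as a cell. Empty droplets in the raw matrix are just what SoupX needs for its ambient profile.

Please send the files as they are. We'll use your clusters, run `autoEstCont`, and return the estimate with the `adjustCounts` output.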